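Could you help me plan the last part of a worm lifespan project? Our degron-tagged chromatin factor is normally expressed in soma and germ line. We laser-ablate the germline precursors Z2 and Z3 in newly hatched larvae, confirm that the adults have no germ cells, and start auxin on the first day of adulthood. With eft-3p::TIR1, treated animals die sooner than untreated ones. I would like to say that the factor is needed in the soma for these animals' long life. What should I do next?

A hasty claim of somatic action can credit the wrong tissue when germ cells contain the target, because eft-3p::TIR1 may deplete it there too. Reports vary between labs, so in intact worms you would check germline protein levels and compare tissue-specific drivers. Your animals have no germ cells when auxin starts, so that problem cannot arise. Go ahead as usual. Confirm loss of the factor, include ablated no-TIR1 animals on auxin, and repeat the survival assay independently. If the effect holds and requires TIR1, report a somatic requirement in these animals.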